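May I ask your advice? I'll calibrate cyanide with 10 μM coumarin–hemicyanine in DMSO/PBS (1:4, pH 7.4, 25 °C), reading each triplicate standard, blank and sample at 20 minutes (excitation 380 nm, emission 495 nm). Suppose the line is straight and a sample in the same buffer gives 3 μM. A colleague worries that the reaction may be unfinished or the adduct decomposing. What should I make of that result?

The amounts come first. Taking 3 μM as the cuvette concentration, cyanide can consume at most 30% of the 10 μM dye, so the probe does not run out. With a pKa near 9.2, only roughly 2% of the cyanide is present as the anion at pH 7.4, but proton exchange replenishes it far faster than the dye removes it. That affects the rate equally in standards and sample.

An unfinished reaction is quite possible. As a rough illustration, an effective rate constant of 100 per molar per second with 10 μM dye gives a half-time near 12 minutes and about two-thirds conversion at 20 minutes. However, with dye in excess, the fraction converted is nearly independent of cyanide concentration and becomes part of the calibration slope. A 3 μM sample and a 3 μM standard follow the same time course in any case. At that rate, reading 30 seconds late changes the signal by only about 1 to 2%. Even a very slow reaction, with signal still rising linearly, would need a two-minute timing mismatch to give a 10% error.

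Decomposition behaves similarly. First-order loss of adduct removes the same fraction from standards and sample, while background from dye breakdown appears in the equally aged blank. Even an adduct half-life as short as 20 minutes would change the signal by no more than about 2% over 30 seconds. A substantial bias would require different kinetics in the sample, and the shared buffer, temperature and timing give no reason to expect that. The straight line also argues against serious dye depletion across the range.

The result should therefore be accepted as about 3 μM cyanide, provided it lies within the standards and any dilution is accounted for. This is a valid fixed-time assay, which requires neither complete reaction nor a perfectly stable adduct.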